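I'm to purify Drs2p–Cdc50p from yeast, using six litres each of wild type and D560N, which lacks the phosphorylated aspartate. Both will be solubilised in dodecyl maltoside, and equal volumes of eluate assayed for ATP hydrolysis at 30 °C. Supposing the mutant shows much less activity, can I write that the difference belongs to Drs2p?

That sentence would rest on one alteration doing exactly one thing. But a protein's functions share parts, so disabling one can damage another, and the intended target gets all the credit. I remember the gene regulator YAP: a mutation meant to detach its partner TEAD also loosens a second partner, making TEAD seem necessary where it isn't.

What am I assuming survives here? The amount of complex. And D560N is known to leave both subunits very poorly expressed, possibly because they associate less well. Any contaminating ATPase that travels with them would be scarce too. I could lose the activity whichever protein owned it, so I can't write that sentence.

I'll make the dephosphorylation mutant E342Q, which is inactive but keeps Cdc50p and purifies at wild-type levels. Before growing six litres, I'll blot pilot eluates for both subunits, loading by equal culture volume. Then I'll assay with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present. If E342Q matches wild type in subunits and background but shows no stimulation, I can assign the stimulated activity to Drs2p.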